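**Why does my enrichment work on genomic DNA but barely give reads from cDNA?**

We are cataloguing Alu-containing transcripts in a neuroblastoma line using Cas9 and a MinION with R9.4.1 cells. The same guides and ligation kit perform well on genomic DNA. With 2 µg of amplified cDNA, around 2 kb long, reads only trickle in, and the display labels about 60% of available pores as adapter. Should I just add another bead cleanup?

**Accepted answer**

Another cleanup is unlikely to help, since those adapters are probably attached to your cDNA by one strand. Dephosphorylated DNA still has 3′ hydroxyls, and you have fifteen times as many per microgram as a 30 kb genomic prep does.

Get rid of them at the very beginning:

1. Put your 2 µg in 50 µL of transferase buffer with ddGTP (0.1 mM), CoCl₂ (0.25 mM) and terminal transferase (20 U). Give it two hours at 37 °C and 20 minutes at 75 °C, then recover it on beads.
2. Run and inactivate your phosphatase reaction, then cut using 10 pmol of Cas9-guide complex.
3. Strip off the lingering Cas9 with thermolabile protease, typically for 10 minutes at 56 °C, and kill the protease for 15 minutes at 70 °C. That alone should about quadruple output.
4. Tail, ligate and clean up using 0.4× beads and Short Fragment Buffer.

This hasn't been widely validated, but you will know within half an hour of loading, when hardly any pores should show adapter.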